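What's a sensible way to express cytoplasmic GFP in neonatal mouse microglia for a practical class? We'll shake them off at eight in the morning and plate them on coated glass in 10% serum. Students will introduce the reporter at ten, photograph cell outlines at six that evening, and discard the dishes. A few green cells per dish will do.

Best answer. Most people would say mRNA, because microglia are supposedly poor, slow hosts for AAV. Choosing by a blanket rule can cost you a good method when your particular materials are an exception, and yours may be. Single-stranded AAV-DJ with CBh, at 5 × 10^4 genomes per cell, can label such cultures dimly and evenly in one to two days, with inflammatory markers staying quiet. Results vary between labs, so anyone relying on that should pilot it.

But the exception matters only if it changes the decision. You have eight hours, and even a one-day result would arrive after the dishes were gone.

Use mRNA, which is translated directly in the cytoplasm and gives protein within hours. Transfect capped, nucleoside-modified GFP mRNA at ten, following the reagent's instructions, and image at six.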